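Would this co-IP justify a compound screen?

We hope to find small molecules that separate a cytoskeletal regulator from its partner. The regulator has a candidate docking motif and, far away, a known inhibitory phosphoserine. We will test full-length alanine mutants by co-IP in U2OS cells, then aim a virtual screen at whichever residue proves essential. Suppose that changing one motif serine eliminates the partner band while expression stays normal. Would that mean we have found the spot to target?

That result alone would not justify the screen. The substitution could be increasing phosphorylation at your inhibitory site, in which case you might design compounds against a surface that the partner does not need.

This kind of indirect loss occurs with human GEF-H1 overexpressed in HEK293T cells. S399A abolishes detectable IKKε binding, at least partly because inhibitory S886 phosphorylation goes up, yet S399A/S886A binds. Whether your regulator does this in U2OS cells is something to test, as follows.

First, change the inhibitory serine to alanine in both the wild-type and motif-mutant plasmids. This is the crucial addition, because it lets you see what the motif mutation does when that site cannot be phosphorylated.

Second, run all four constructs in the same co-IP, with phosphatase inhibitors in the lysis buffer.

Third, probe the precipitates for the regulator, the partner and the inhibitory phosphoserine, using an antibody specific to that site. Divide the latter two signals by the amount of regulator recovered.

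Fourth, compare the singles with wild type and the double with the inhibitory-site mutant. Removing inhibition may boost binding by itself, so a double that looks like wild type could still be impaired.

If phosphorylation climbs and the double binds as well as its reference, the evidence favors regulation. If the double recovers only some binding, the serine may contribute but is not essential. If binding recovers although phosphorylation never rose, suspect that the second mutation is offsetting a different defect. If nothing recovers, a contact remains a candidate, alongside misfolding and another regulatory site, and you should seek folding and structural evidence next.

Hold the screen until you have this comparison. If the partner band returns at all, do not choose the target on the premise that this serine is an essential contact.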